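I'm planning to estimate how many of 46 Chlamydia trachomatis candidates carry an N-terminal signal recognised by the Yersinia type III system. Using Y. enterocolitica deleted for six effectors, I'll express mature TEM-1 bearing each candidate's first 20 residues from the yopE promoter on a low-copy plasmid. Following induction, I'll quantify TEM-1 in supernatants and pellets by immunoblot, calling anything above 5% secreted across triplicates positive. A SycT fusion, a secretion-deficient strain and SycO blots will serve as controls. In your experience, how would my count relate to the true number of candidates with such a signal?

Reasoning from how the system works, I first wonder whether 20 residues are enough. Some effectors need a downstream chaperone-binding region for efficient export, and these fusions have neither that region nor the chlamydial chaperones. However, the basic type III signal usually lies in roughly the first 10 to 20 residues, and such short segments can drive reporter export, including across species. Chaperone-binding regions matter more for delivery into host cells and for competing with other substrates. Here I only need secretion into medium, six competing effectors are gone, and 5% is a modest threshold. To spoil the count, a large share of the true signals would have to depend on later residues, whereas I would expect only a few to do so.

Next I ask whether TEM-1 could reach the supernatant without a real signal. Mature TEM-1 lacks its Sec signal peptide, so the main alternative is leakage or lysis. That would have to release over 5% of the reporter, which should be evident on the SycO blots. The SycT fusion tests whether an irrelevant N-terminus suffices, and the secretion-deficient strain establishes dependence on the apparatus. I see little room for inflation there.

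I also consider that the first codons can affect expression and the first residues stability. Using the secreted fraction largely corrects for this, although I would record an undetectable fusion as unscorable instead of negative.

So I would expect your count to be close to the true number with a Yersinia-recognised N-terminal signal, perhaps a few short because of weak or longer signals, and I would run the screen as planned. Whether each full-length protein is secreted by Chlamydia is a separate question.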